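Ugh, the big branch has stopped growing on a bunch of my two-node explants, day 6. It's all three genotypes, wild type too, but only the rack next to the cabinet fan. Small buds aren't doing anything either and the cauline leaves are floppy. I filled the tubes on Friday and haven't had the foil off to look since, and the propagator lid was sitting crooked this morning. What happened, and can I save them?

They have almost certainly dried out. With the lid crooked, the fan would have pulled water from the leaves and tubes, probably until the medium dropped below the cut ends. Floppy leaves and both buds stalling, across all genotypes in just that rack, fit very well. Some may recover, but their bud competition data are compromised.

Lift the foil now and compare levels with a healthy rack, noting which tubes are low before refilling. If the stem bases are above the liquid, you have your answer. If they are still submerged, the draught probably took water faster than the stems could supply it, though check with a thermometer that the spot isn't also hot. Cloudy medium or soft, slimy bases would mean microbes are blocking the stems, and those explants should go.

For the rest, refill with room temperature medium containing the appropriate treatment. Trim 2 to 3 mm off each base under liquid, because air in the xylem can block uptake even in a full tube, and put it straight back with the end well submerged. Move the rack away from the fan, add wet paper towel to the propagator and seat the lid properly. Check the other racks too, as they may not be far behind.

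Leaves should firm up by tomorrow. Photograph them today and again in 48 hours to see whether the branches are elongating, and give up on any that stay limp or have shrivelled tips.

Even if they recover, leave the whole rack out of the main endpoint analysis, since stalling the dominant branch can change which bud wins. Any measurements from before growth slowed should still be usable. Count what remains per genotype, and start replacements now if you are short.

Next time, tape the lid down, keep genotypes spread across racks and check levels every day or two. A spare explant in a tube with its level visible makes that a quick glance.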